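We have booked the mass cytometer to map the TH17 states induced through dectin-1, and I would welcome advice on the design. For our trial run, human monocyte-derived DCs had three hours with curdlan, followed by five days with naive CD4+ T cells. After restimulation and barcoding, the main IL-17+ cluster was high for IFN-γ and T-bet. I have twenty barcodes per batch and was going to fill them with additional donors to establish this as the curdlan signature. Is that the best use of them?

Spend your barcodes first on a 48 h DC priming arm, paired with 3 h priming and unstimulated DCs for every donor. That change alone may replace your dominant cluster with one largely lacking IFN-γ.

Curdlan sets off a slow relay from IFN-β to integrin αvβ8, which works with MMP14 to liberate active TGF-β. The β8 subunit peaks only around 16 h. Your T cells therefore probably got their first instructions without the signal that curbs IFN-γ, and the remaining days do not undo that. Extra donors and channels would just describe the same timing effect more precisely.

Keep all co-cultures at 1:1 for five days before restimulating, and give each donor two further barcodes. One is for 3 h DCs with 20 ng/ml active TGF-β1 in the co-culture, which should shrink co-producers to roughly a fifth of IL-17+ cells if this explanation holds. The other is for 48 h DCs with 5 µg/ml antibody blocking TGF-β receptor II, which should expand them to roughly two thirds. Five conditions let you fit four donors per batch.

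In parallel, use reporter cells to chart TGF-β activity, including both moments of T cell addition. The timing has been only narrowly tested, so let that curve tell you whether 48 h suffices. Skip the acid-treatment ELISA, whose total TGF-β reading stays flat.

Alongside clustering, gate manually to obtain total IL-17+ frequency and the ratio of double positives to all IL-17+ events. Sort IL-17+ cells from sister wells to measure the non-pathogenic transcripts IL10, MAF and PTGDS and the pathogenic set IFNG, TBX21, IL1R1 and CXCL3. GM-CSF separates these states less well, and no panel proves disease-causing ability.

If the IFN-γ cluster still dominates at 48 h, investigate type I interferon. Either absent signaling or too much IFN-β stops TGF-β activation, and the latter also depresses IL-17+ frequency. Label every map and claim with its priming time.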